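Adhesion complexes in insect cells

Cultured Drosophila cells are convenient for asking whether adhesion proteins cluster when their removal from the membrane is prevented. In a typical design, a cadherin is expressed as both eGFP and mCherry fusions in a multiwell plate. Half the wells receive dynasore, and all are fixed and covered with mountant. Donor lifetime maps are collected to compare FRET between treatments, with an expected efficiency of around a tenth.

Check the inhibitor for fluorescence of its own before preparing the main plate. Dynasore emits in green and red, and fixation, permeabilisation, borohydride and rinsing may all fail to clear it. Dispersed through the mountant, it can lower the apparent eGFP lifetime from around 2 ns to around 0.7 ns, far beyond the expected biological change. A drug-treated donor reference is no dependable remedy, since dim or quenched donors suffer proportionally more contamination. A two-component fit may simply label the drug as bound donor.

1. Prepare wells without cells, with untransfected cells and with donor alone, each with drug or vehicle. Process them through mounting, and image both channels using the planned settings and delay.
2. View the raw intensities. Light between cells or a reduced donor-only lifetime is a warning.
3. Find the drug's photon fraction, f, by dividing the extra counts it causes in untransfected cells by total counts in expressing cells. Predict the mean lifetime as (1 − f)τcell + fτdrug. With the lifetimes above, f = 0.15 already imitates 10% FRET.
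4. Unless the bias is well below the expected effect, use genetic inhibition or another compound tested likewise. Accept extra washing or background fitting only if it restores the vehicle donor-only lifetime. Where drug light dominates, report FRET as unmeasurable.
5. Include donor-only wells in every row, as baselines can vary. Calculate E = 1 − τDA/τD from that row's lifetimes with and without acceptor.
6. Where possible, excite the donor with polarised light and calculate acceptor anisotropy, r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp). Here Ipar and Iperp are parallel and perpendicular intensities, and G corrects unequal detection. FRET lowers r, so distrust a shortened lifetime accompanied by a rise.
7. Confirm that cadherin uptake is actually blocked.

The size of the interference is thinly documented and may change with dose, washing, wavelength or live imaging. A compound that passes your blanks needs no correction.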